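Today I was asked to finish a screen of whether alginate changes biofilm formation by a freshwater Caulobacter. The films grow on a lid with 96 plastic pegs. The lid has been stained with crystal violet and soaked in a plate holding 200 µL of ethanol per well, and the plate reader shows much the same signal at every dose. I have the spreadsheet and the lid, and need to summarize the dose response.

Normally I would plot these readings directly, but that assumes every peg surrendered the same share of its stain. Alginate could change that share and flatten a real trend.

I'll move the same lid into 200 µL per well of 10% acetic acid, covering the stained zones, shake gently for an hour and read at 570 nm against acid blanks. Controls and pale pegs go in too. Then I'll plot both fractions by dose, summing them only after converting to mass with standards in each solvent. The curve may stay flat, but I can't know until I measure.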